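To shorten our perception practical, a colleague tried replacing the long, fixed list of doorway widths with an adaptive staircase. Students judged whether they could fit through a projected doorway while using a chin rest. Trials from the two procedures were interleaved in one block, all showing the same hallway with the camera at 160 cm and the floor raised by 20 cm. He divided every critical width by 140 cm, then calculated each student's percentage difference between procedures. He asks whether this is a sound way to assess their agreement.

The point to check is whether the denominator could distort the comparison. That happens when ratios are compared across displayed scenes or floor heights. Viewers may locate their eye level away from the vanishing point and shift it upward when the floor rises, so that kind of comparison calls for each person's subjective eye height in each scene.

In this practical, both procedures use the same hallway, floor and viewing position, mixed within a single block. Whatever eye height a student experiences, it is common to both thresholds and cancels from their percentage difference. Dividing by 140 cm, dividing by a measured value and leaving the widths in centimetres all give the same answer. Eye-level settings would lengthen the practical without informing his decision.

The analysis can go ahead as it stands. He should report the mean percentage difference with its confidence interval, examine the spread of individual differences, and decide whether the agreement is close enough for teaching. The 140 cm should simply be labelled as camera height above the depicted floor.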